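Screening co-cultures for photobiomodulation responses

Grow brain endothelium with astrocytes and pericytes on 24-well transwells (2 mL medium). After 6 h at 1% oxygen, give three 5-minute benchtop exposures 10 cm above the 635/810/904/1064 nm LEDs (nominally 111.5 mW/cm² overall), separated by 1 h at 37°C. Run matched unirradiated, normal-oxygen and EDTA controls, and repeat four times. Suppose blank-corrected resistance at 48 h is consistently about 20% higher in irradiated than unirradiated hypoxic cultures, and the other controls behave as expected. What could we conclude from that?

My first question is whether the LEDs could simply be warming the cultures. Five minutes at 111.5 mW/cm² delivers about 33 J/cm², or roughly 65 J over a well. If 2 mL of medium absorbed all of that and lost none, it would warm by 7 to 8°C, which could matter. But medium and clear plastic transmit most light at these wavelengths. With roughly 5 to 10% absorbed, I get less than 1°C, and the actual irradiance at the plate may be below nominal. The 10 cm gap limits heating from the housing, and the plates are meanwhile cooling on the bench. A lasting heat response would probably require several degrees above 37°C, so I find that explanation unlikely. A probe in a spare well would easily confirm it.

I also wonder about temperature during measurement, since resistance rises as cultures cool. However, any exposure-related difference will have vanished long before 48 h, and the matched controls share the bench time and reoxygenation. The EDTA response reassures me that the blank-corrected reading reflects junctional sealing.

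I would therefore conclude that this light regimen improves the electrical barrier of these co-cultures after hypoxia, by about 20% at 48 h, most likely through a nonthermal effect. Comparison with the normal-oxygen cultures will show how much of the hypoxic deficit that recovers. I could not yet say which wavelength or cell type is responsible, whether tighter junctions or better cell survival explains the gain, or whether permeability to larger molecules also falls.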